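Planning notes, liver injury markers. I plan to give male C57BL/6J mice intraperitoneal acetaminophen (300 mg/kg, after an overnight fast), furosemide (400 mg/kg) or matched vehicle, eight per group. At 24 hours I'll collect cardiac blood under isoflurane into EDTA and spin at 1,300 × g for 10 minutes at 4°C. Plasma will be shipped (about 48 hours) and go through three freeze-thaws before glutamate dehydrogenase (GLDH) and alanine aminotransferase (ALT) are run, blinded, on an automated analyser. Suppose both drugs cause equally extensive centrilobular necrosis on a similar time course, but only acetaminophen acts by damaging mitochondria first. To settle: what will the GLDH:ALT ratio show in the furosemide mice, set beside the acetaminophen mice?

ALT is largely cytosolic and escapes once the hepatocyte membrane fails. GLDH is a large enzyme of the mitochondrial matrix, so its release also depends on what happens to the mitochondria. Acetaminophen ruptures them early, leaving GLDH free to exit with ALT. With furosemide, more should remain enclosed in mitochondria that stay in the necrotic tissue or are cleared locally, although secondary damage during necrosis will release some.

The main concern is that furosemide might send intact mitochondria into the blood. A spin at 1,300 × g would leave many in suspension, and three freeze-thaws would break them open, adding GLDH and mimicking mitochondrial injury. To erase the difference, however, nearly all the GLDH spared from release in the liver would have to be circulating in particles at 24 hours. That is unlikely. Micrometre-sized organelles leave dead cells far less readily than soluble enzymes, tolerate plasma calcium poorly, and are rapidly removed by phagocytes, including the Kupffer cells lining the sinusoids. Soluble GLDH, in contrast, persists for hours and accumulates. The particulate contribution should therefore be small.

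Shipping and repeated thawing could also reduce enzyme activity, particularly that of ALT. With identical handling, a similar fractional loss in both groups would shift the absolute ratios while preserving their order. Only a large, treatment-specific loss would change the comparison, and there is little reason to expect one.

The furosemide mice should show a clearly lower GLDH:ALT ratio than the acetaminophen mice, plausibly by severalfold as a rough estimate. Both groups should have greatly raised ALT, and GLDH should exceed vehicle values in both, but rise much less per unit of ALT after furosemide. The planned processing is unlikely to hide this difference, although a lower ratio would not mean that the mitochondria had escaped injury altogether.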